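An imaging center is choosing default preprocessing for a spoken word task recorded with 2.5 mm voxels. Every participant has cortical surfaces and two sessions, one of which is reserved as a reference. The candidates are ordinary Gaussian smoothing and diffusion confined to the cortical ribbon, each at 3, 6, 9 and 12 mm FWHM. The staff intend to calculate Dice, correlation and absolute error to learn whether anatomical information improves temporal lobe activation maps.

Write a voxel's measurement as y = s + e, where s is the true response and e is independent noise of variance v. A smoother returns Σws + Σwe, with weights totaling one. Its expected squared error is the squared distortion of the signal plus v/N, where N = 1/Σw².

A score can therefore change because a filter chooses better neighbors or because it averages a different number of them. FWHM fixes only how far the weights reach. Confining them to a ribbon one or two voxels thick removes neighbors and lowers N, so equal widths mix the two effects.

To separate them, make N the horizontal axis. Run repeated unit-variance white noise through every setting on each participant's grid and graph, with any interpolation included. Invert the voxelwise output variance and take the gray matter median. Add narrower Gaussians that reproduce the diffusion medians, plus an unsmoothed condition, and plot each score against N.

If the methods fall on one curve, the amount of averaging suffices to explain their difference. A better diffusion curve supports an anatomical benefit, and the unsmoothed point shows whether either filter helped at all. Real noise is not independent, so confirm that matched settings leave similar residual variance.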